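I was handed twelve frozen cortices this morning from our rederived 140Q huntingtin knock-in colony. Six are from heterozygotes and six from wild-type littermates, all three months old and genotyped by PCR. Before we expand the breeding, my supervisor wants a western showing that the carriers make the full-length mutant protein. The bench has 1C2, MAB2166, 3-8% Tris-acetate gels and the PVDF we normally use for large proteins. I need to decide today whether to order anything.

Is there any reason to distrust 1C2 here? It can give a false negative when the target is exon 1-sized mutant huntingtin in a direct blot at endogenous levels. For that job I would choose mEM48 and nitrocellulose, since PVDF can lose the little fragment. But I have been asked about the full-length protein, roughly 350 kDa. That form is detectable with 1C2 and stays visible on PVDF, so I will follow our ordinary procedure.

1. I will homogenize the cortices in cold RIPA buffer with protease inhibitors, keeping everything on ice because huntingtin is readily cleaved. Then I will clear the lysates and measure their protein content.

2. I will heat about 40 micrograms of each in reducing LDS sample buffer at 70 °C for ten minutes.

3. I will load duplicate Tris-acetate gels, alternating carriers and wild types beside a high molecular weight ladder. A long run should separate mutant from normal huntingtin.

4. I will wet the PVDF in methanol and transfer overnight in a cold tank, because large proteins leave the gel slowly. A total protein stain will show whether loading and transfer were even.

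5. After blocking, I will probe one membrane with 1C2 and the other with MAB2166 at our usual dilutions, then wash, add anti-mouse secondary, wash again and image.

6. I will look for a high 1C2 band in the carriers. MAB2166 recognizes both normal and mutant protein, so it should give a doublet in heterozygotes and only the lower band in wild types.

Experience with these antibodies is mixed across laboratories, so I will check that our 1C2 band matches the upper member of that doublet before signing off. I will draw no conclusions about short fragments from these membranes. Nothing needs ordering.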